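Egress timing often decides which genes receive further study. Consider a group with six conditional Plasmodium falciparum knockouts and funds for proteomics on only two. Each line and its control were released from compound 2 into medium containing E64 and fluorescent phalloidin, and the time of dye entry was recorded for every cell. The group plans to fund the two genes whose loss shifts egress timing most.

The ranking should be rebuilt from films made without E64. This inhibitor postpones vacuole rupture and poration as well as preventing the final burst, giving times roughly twice as long and more variable. A gene acting through an E64-sensitive protease may show little effect when that protease is already inhibited. Equal treatment of all lines could thus put the best candidate last, and no common correction factor would repair the order.

Give all lines an equal 4–6 hour hold in 1 µM compound 2. Wash into E64-free medium at 37°C, begin filming by 4.5 minutes, and continue to about 30 minutes, extending if ruptures continue. Retain cells that have already burst as events at or before the first frame, and report those that never burst. Rank genes by the size of the knockout-minus-control difference in median rupture time across independent experiments.

Laboratories disagree about these effects, and masking is less well supported than the delay. Check by running a separate E64 arm and testing whether each difference changes.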